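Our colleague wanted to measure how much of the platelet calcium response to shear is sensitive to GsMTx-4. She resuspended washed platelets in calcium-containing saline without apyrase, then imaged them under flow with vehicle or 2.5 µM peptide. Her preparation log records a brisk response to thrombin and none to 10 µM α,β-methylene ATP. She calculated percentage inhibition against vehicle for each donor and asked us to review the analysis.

Her analysis is sound. A vehicle comparison can mislead when P2X1 is functional, as in whole blood or apyrase-protected suspensions, because GsMTx-4 partly inhibits that channel too. Those preparations call for NF449 in both compared samples.

Her platelets, however, had no apyrase and did not respond to the P2X1 agonist. The channel is already desensitised, so NF449 would add nothing. She should keep 100 × (1 − treated/vehicle), summarise it across donors, and report the GsMTx-4-sensitive share of the calcium response as planned.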